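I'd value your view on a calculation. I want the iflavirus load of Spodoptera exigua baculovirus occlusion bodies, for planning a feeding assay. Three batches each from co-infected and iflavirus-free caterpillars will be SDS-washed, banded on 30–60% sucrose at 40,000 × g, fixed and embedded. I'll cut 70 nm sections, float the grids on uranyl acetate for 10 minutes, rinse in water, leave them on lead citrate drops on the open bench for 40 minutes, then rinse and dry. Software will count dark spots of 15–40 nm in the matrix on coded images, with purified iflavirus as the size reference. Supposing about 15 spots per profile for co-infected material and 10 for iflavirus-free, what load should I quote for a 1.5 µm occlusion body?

Lead citrate is a strongly alkaline stain that readily takes up carbon dioxide from air, forming insoluble lead carbonate. That settles on sections as dense grains and clumps, and the finer grains can fall within your 15–40 nm window. Staining normally takes a few minutes in a covered dish, so 40 minutes on the open bench makes precipitate very likely. Software selecting for size and darkness will count it along with any roughly 30 nm iflavirus particles.

Your control points the same way. Ten spots per profile in iflavirus-free material means that perhaps two thirds of the co-infected count is background. Could we just subtract it? Five extra spots in a central 70 nm slice, which holds about a fourteenth of a 1.5 µm sphere, would give roughly 70 particles per body. But that requires the background to be closely matched between groups, and precipitate varies greatly with the drop, grid and rinse. A background only 50% higher on the co-infected grids would explain the whole excess. Coding the images prevents observer bias, but it cannot tell you which spots are virus.

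So I wouldn't quote a load from these counts. Cut fresh sections and stain for about 2–5 minutes with freshly spun lead citrate, in a covered dish with NaOH pellets, rinsing in boiled, cooled water. Compare them with sections given uranyl acetate alone, and look at empty resin, where spots cannot be embedded virus. The iflavirus-free counts should fall close to zero before you trust the rest, and immunogold labelling would establish what the remaining particles are.

For planning the feeding assay, dissolve a counted number of washed occlusion bodies and run RT-qPCR against an RNA standard, with the iflavirus-free batches alongside. Quote that as genome copies per occlusion body, bearing in mind that not every copy will be infectious.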